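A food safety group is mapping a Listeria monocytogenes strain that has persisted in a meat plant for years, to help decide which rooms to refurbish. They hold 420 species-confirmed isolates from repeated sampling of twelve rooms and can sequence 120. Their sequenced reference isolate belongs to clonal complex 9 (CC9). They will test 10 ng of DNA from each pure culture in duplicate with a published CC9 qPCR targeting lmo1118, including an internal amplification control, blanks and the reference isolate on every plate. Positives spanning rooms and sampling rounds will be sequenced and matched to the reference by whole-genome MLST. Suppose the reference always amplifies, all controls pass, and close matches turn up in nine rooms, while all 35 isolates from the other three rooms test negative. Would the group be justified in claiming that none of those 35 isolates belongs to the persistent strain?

Technical failure is a poor explanation for these negatives. Ten nanograms of Listeria DNA contains millions of genome copies, the cultures are pure and species-confirmed, and duplicates with internal controls make inhibition or a missed well unlikely. The 35 isolates very probably lack an amplifiable lmo1118 target.

Whether they lie outside the persistent strain is a separate matter. The gene is an accessory marker associated with serogroup IIc, which covers much of CC9, but membership of the complex is defined by housekeeping gene sequences and does not require it. A lineage living in a plant for years could include a branch that has deleted the region while remaining almost identical elsewhere. Whole-genome MLST would still call that branch a close match, especially as missing loci are usually ignored. Reliable amplification of the reference shows only that one member carries the target.

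The matches in nine rooms offer no test of this possibility, because every sequenced isolate was chosen for being positive. They confirm that the screen finds some members of the strain, but any members it misses are excluded before their genomes can expose the error. Nor are the 35 negatives independent reassurance. Listeria spreads clonally within niches such as drains and equipment, so a single variant established in three rooms could account for many or all of them.

Those rooms may well harbor unrelated strains, and that is probably the likelier explanation. Yet both explanations predict exactly the reported results, and the cost of confusing them is high. A reservoir could be left out of the refurbishment and then recontaminate the renovated rooms. Repeating the same qPCR would not distinguish them, and sequencing only a few negatives could not support a statement about every isolate.

The claim is therefore not justified on the screen alone. The group should allocate 35 of its 120 sequencing places to these isolates, leaving 85 for positives, or about nine per remaining room, and exclude them from the persistent strain only if their genomes do so.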